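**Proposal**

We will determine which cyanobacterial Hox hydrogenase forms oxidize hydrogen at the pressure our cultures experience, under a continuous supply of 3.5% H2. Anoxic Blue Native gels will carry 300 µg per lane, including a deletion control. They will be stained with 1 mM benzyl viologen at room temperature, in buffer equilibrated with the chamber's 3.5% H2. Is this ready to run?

**Review**

I paused at the use of one low input level, because targets with higher thresholds then give no signal and can be mistaken for missing. With Hox, chamber gas can conceal even a major complex, probably by supplying too little hydrogen. An inventory of every potentially active form therefore needs a sealed vessel of 100% H2.

That error requires a test weaker than the conditions being asked about. Here, the staining gas matches the culture gas, giving roughly 30 µM dissolved hydrogen. A form that stains only under pure hydrogen is properly negative for this question.

The plan is ready. Stain in the chamber as written, photograph until the pattern is stable, and report the bands absent from the deletion control as forms active in the gel at 3.5% H2.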